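A quick look at fly tissue recovering from a long bout of genetically triggered killing suggests that only the survivors turned on stress signalling. Yet after a shorter bout and several hours of recovery, dying cells show the stress reporter too. Advanced cell death probably depletes it. The wider difficulty is that a reporter reflects a cell's ability to maintain it, as well as whatever it was built to report.

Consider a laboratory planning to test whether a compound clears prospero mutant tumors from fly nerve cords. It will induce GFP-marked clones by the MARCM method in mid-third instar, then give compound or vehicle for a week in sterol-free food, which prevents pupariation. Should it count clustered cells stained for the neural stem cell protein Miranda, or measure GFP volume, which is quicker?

This plan also asks a reporter to outlast a long decline in the cells that make it. Here darkness would be read as absence, and a compound that merely deepened the decline might be credited with clearing tumors.

Death isn't required. Even untreated, these late-induced cells become quiescent-like within about a week, and many lose GFP while remaining Miranda-positive. Reduced transcription is the suspected reason. Shortening the schedule would sacrifice the week of treatment, so Miranda is the better choice.

Induce sparsely, sample at three and seven days, and count every member of each surplus Miranda-positive cluster. Calculate the GFP-positive fraction separately for compound and vehicle, since one correction may not fit both. If Miranda counts also fall, test directly for death and differentiation.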